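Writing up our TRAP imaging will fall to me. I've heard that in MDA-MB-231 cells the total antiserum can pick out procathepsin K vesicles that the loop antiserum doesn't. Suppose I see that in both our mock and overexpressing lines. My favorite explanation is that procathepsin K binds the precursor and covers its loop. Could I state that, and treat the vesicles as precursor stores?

No, I can't. The antisera do disagree over these vesicles in cells with no blot-detectable cleaved TRAP, but a covered loop is only a candidate explanation. Unequal sensitivity or specificity could also produce that picture, so "precursor stores" is as unearned as "cleaved TRAP." I'll verify by reducing blot that our mock cells have precursor without detectable cleavage, then stain both lines with each antiserum at matched settings. If both show the discrepancy, I'll describe vesicles recognized by the total-TRAP antiserum and assign no isoform in either line.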